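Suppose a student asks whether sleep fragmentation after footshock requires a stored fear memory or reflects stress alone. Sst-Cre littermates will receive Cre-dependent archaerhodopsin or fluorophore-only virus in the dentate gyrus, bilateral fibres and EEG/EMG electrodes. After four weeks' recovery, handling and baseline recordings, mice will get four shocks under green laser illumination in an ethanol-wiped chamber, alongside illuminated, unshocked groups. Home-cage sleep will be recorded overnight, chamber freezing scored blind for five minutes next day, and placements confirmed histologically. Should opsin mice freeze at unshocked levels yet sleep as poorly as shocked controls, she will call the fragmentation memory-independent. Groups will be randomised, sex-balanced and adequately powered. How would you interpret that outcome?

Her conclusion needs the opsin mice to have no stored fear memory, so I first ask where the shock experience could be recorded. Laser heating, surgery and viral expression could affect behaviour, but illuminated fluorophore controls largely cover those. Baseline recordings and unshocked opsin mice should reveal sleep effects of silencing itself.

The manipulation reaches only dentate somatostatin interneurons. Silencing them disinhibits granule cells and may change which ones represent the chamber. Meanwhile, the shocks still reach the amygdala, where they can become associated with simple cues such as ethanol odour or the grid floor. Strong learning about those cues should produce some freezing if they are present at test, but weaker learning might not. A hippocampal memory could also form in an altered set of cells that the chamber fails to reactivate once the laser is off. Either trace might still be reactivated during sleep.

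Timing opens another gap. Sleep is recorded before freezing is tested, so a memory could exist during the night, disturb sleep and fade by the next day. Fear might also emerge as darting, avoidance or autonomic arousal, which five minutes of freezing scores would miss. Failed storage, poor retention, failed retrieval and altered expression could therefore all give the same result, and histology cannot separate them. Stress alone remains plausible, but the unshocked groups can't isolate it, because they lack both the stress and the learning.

Which of these does the design itself invite? The opsin mice learn with a disinhibited dentate gyrus and are tested with inhibition restored. Granule cells recruited only because inhibition was lifted may need it lifted again to fire. That makes failed retrieval the first alternative to test, and unlike fading or altered expression, it predicts that renewed silencing will bring freezing back. Labs' results are mixed, including on whether the training context is also needed, so she should check in two settings.

After recording sleep, I would test each mouse in the training chamber and a distinctly novel one, in counterbalanced order, with light off for two minutes, on for three at training power, and off for two. She should compare the rise in freezing with that in her fluorophore and unshocked groups. I would also add opsin mice shocked without light, to check that any rise requires prior pairing. Reversible, pairing-dependent freezing in either chamber would mean that a fear memory was present through the disturbed night. Its absence would be consistent with impaired formation, without proving it. Until then, she should not call the fragmentation memory-independent.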